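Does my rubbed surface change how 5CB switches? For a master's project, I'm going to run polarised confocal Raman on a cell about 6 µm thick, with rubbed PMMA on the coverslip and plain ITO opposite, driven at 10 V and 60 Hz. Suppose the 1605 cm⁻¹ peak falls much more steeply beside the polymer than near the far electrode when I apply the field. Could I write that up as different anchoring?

Normalise each spectrum to its own 625 cm⁻¹ band before you claim anything. In a cell like yours, the steeper fall beside the polymer is mostly optical, and it largely goes away after this step.

Applying the field alters how much signal you collect. Even a polarisation-insensitive marker immobilised in the PMMA gets dimmer. The changing refractive index probably shifts or distorts the focus, although that explanation hasn't been proved.

Keep your polarisation along the rubbing direction and include both bands in every acquisition. At each depth, divide the 1605 cm⁻¹ intensity by the 625 cm⁻¹ intensity, once with the field off and once with it on. Then divide the off result by the on result. Repeat to estimate the noise, and compare that final number between resolved positions in the liquid crystal.

Matching numbers wouldn't demonstrate equal anchoring, since your foci may overlap. For initial alignment, use the normalised field-off value, which stays lower towards bare ITO, consistent with less order there.

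Write "different reorientation" only if the corrected gap is still bigger than your noise.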